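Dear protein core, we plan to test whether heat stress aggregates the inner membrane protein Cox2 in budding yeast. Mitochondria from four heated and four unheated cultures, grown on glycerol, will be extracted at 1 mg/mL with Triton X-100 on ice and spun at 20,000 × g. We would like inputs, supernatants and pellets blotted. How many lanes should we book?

Thanks for the details. The count depends on one assumption, that everything left behind has met the same fate. A remainder usually has several sources, so assigning it to one inflates that one. Exercise scientists who score hydration as drink minus urine, for example, count water lost in stool as retained, and so flatter poorly absorbed drinks.

Your remainder is the pellet. Besides resistant aggregates, it may contain Cox2 that the detergent simply fails to disperse. If heating increases that portion, you would overstate aggregation despite clean unheated controls.

In mammalian cells depleted of the protease LONP1, COX2 pellets after mild extraction but is largely freed by sonication, whereas aggregated matrix proteins are not. Residual membranes or weak aggregates are probably responsible. For yeast this is only a suspicion, so please test it.

Save an input, halve each lysate, and sonicate one half in the detergent before spinning, starting with eight 5-second pulses on ice. Choose a power that extracts porin but leaves a known heat-aggregating protein insoluble. Aggregation is supported if the extra Cox2 in heated pellets persists. With five lanes per culture, book forty, plus markers.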